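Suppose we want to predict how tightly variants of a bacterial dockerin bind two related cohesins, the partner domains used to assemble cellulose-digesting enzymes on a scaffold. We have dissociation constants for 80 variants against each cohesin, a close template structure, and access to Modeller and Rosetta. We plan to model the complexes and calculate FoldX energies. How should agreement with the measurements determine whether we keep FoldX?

Each dissociation constant gives a binding free energy, ΔG = RT ln Kd, with R the gas constant and T the absolute temperature. FoldX, however, sees only coordinates made by a builder. A simple description of one model's score is

S = bΔG + c + u + e.

Here b is a slope, c is an offset for the cohesin, u is an error shared by all models of that variant, and e is scatter between models. All four can depend on the builder.

For one cohesin, c is constant. Assuming independent errors, averaging n models gives the correlation

r = bσ / √(b²σ² + Var(u) + Var(e)/n),

where σ is the standard deviation of ΔG across variants.

Averaging shrinks only the last term, so even unlimited models leave r dependent on the builder. For VRC01 antibody variants binding two related antigens, that dependence is large: FoldX's correlation is roughly twice as high with Rosetta as with Modeller. That does not tell us which program suits dockerins, but a similar gap would make a verdict from one builder unsafe. The procedure follows.

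1. Select 60 variants with widely spread affinities, since small σ lowers r and small samples hide gaps. Hold out the other 20.
2. Build ten models per complex with each program. Match the template and minimization, and run FoldX's RepairPDB on all of them, so that only the builder differs.
3. Average each variant's scores and calculate r within each cohesin. Pooling brings back differences in c, which can reverse the sign.
4. Plot r against n, and extend to twenty models if the curve has not flattened.
5. Draw variants with replacement, using the same draw for both builders, and recalculate the difference in r. Repeat many times and take the central 95% as the interval.

If the interval is too wide to decide, measure more variants. If it confines the difference to a small value, retain the cheaper builder, changing scores if both correlations are weak. If it shows a clear gap, choose the better builder and FoldX as one method, and confirm it on the 20 held-out variants.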